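In at least one Drosophila S2 cell stock, dsRNA against Relish, the Imd pathway's NF-κB factor, lowers the activity of a Drosomycin luciferase reporter induced by expressing Spätzle. So does dsRNA against the Toll components Dorsal or MyD88. By contrast, dsRNA against Imd leaves the response unchanged. Results for Relish differ between labs, so check your own cells.

It is tempting to use Relish knockdown as the negative control in a Toll assay, and to read any Relish dependence as Imd signalling. In cells like these, that could lead you to discard a working assay or assign a Toll regulator to the wrong pathway.

This Relish dependence does not come from upstream Imd signalling. Whether Relish carries the Spätzle signal itself is unproven, and it could instead maintain basal reporter activity or the expression of Toll components. Either way, it is unsuitable as a negative control in these cells.

By default, use Imd dsRNA as the control that should spare the reporter and MyD88 dsRNA as the one that should block it. PGRP-LC, Tab2 and Kenny dsRNAs also spare it, but their silencing efficiency is unproven. If silencing a candidate gene raises a reporter, co-silencing MyD88 or Imd is a workable way to learn which adaptor the signal needs, although it does not tell you where the candidate acts.

One workable recipe uses 0.4 μg dsRNA per 1.2×10^5 cells in 96-well plates at 26°C. Add the dsRNA together with the Spätzle, reporter and normaliser plasmids, and read at 48 h.

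To check your cells, run GFP, Relish, MyD88 and Imd dsRNAs in triplicate, with and without Spätzle. Relative to GFP, MyD88 dsRNA should block induction and Imd dsRNA should spare it. In parallel wells without Spätzle, confirm that Relish and Imd dsRNAs suppress an Attacin A reporter stimulated for 4 h with heat-killed E. coli. Once those controls work, compare normalised Drosomycin signals in the Spätzle wells. A lower signal with Relish dsRNA than with GFP rules Relish out as a negative control, while an unchanged signal means it can serve.

The Relish dependence also holds when Usp34 silencing raises the reporter in the same cells. It is unproven for endogenous Drosomycin, other Toll stimuli and whole flies, so check there too before relying on Relish as a control. Use Imd as your negative control unless a working Relish knockdown spares the Toll response in your own system.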